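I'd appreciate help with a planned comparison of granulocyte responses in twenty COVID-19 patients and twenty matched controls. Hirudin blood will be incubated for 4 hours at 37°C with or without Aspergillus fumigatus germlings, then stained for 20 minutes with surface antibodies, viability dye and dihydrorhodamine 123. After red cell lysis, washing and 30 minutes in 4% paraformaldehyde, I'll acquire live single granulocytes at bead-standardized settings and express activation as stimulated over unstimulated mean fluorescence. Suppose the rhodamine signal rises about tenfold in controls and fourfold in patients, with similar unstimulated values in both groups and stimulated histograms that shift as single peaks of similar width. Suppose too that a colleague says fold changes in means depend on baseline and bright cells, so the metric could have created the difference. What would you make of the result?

I would read it as a real reduction in the granulocyte oxidative response to Aspergillus germlings, with patients reaching about 40% of the control signal.

Your colleague's explanation needs one of two things to be true. The first is a higher baseline in patients, which would have to be about 2.5 times the control value to turn the same stimulated signal into a fourfold rather than tenfold rise. Your baselines are similar at standardized settings, so the difference lies in the stimulated samples. The second is a very bright minority pulling up the control means. That would appear as a long tail or a second population, whereas your histograms move as single peaks of similar width. The typical cell is therefore dimmer in patients, and medians or baseline-subtracted values should tell the same story.

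Plot each donor's fold change, compare the groups on a log scale in a way that respects the matching, and report the ratio with its confidence interval. Showing the unstimulated values and representative histograms alongside will answer your colleague.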